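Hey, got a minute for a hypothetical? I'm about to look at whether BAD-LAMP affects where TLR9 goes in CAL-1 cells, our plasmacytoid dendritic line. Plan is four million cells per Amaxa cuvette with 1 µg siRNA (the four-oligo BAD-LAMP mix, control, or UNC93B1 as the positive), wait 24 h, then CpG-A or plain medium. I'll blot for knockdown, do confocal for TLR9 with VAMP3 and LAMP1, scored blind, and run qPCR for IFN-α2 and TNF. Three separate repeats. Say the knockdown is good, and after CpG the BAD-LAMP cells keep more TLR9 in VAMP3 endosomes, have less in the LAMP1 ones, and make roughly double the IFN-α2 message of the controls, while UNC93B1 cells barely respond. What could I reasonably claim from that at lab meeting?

Let's imagine our interpretation later turns out wrong, and work back to what could have fooled us. We are electroporating RNA into cells built to sense nucleic acids, so the delivery could prime them, stress them or shift BAD-LAMP itself. But the control cells get the same pulse and RNA dose, and our blot compares them directly. A shared effect may move the baseline, but it cannot readily give us twice the interferon message in one arm plus a change in TLR9 location. The plain-medium wells also tell us whether transfection has switched on the cytokines.

What the control siRNA cannot see is something peculiar to the BAD-LAMP sequences, either an off-target knockdown or a motif that stimulates TLR7. Pooling four oligos dilutes each one's off-target effects, and appreciable stimulation would probably show as raised cytokine message without CpG. An accidental effect would also have to move TLR9 in just the direction that fits the interferon result. That is possible, but less likely than an on-target effect.

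Now we put the readouts side by side. VAMP3 endosomes are associated with IRF7 and type I interferon signalling, so more TLR9 there and more IFN-α2 message fit together. The weak UNC93B1 response shows that knockdown works functionally and that the response needs endosomal TLR machinery, as we expect for CpG-A.

So we can reasonably say that, in CpG-A-stimulated CAL-1 cells, BAD-LAMP knockdown shifts TLR9 towards VAMP3 endosomes and away from LAMP1 compartments, and roughly doubles IFN-α2 mRNA. That supports a model in which BAD-LAMP promotes TLR9 movement to late endosomes and restrains interferon induction. We have not yet shown direct binding, more secreted interferon, or that relocation causes the increase. Individual oligos or a rescue, plus an interferon ELISA, would be the natural next steps.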